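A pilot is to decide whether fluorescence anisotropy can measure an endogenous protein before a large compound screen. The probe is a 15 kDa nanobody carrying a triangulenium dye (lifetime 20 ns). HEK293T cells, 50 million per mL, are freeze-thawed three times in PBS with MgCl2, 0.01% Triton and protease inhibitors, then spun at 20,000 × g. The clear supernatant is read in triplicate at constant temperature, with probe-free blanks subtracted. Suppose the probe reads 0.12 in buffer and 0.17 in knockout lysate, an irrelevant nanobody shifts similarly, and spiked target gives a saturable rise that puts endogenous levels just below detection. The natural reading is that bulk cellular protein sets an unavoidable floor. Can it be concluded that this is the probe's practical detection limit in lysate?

Anisotropy reports how far the dye rotates during its excited lifetime, so anything that slows or tethers it can raise the reading. Temperature is controlled, and clarification and blank subtraction address scatter and autofluorescence. The knockout and irrelevant nanobody show that the shift is independent of the target, but they do not identify its cause.

Could bulk protein do it through viscosity? Taking a limiting anisotropy near 0.38, a rise from 0.12 to 0.17 requires roughly 75% slower rotation. This cell density should yield about 5–10 mg/mL protein, which adds only a few percent to viscosity. Detergent micelles are also a poor candidate, with Triton below its critical micelle concentration.

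Binding fits better, since about a fifth of the probe attached to something very large would suffice. Any accompanying quenching would add to the rise by shortening the lifetime. Weak binding to proteins is possible, but triangulenium dyes are flat cations, well suited to associating with nucleic acids. The lysate should contain around 0.5–1 mg/mL RNA, much of it in ribosomes that remain in a clear 20,000 × g supernatant, and no nuclease was added. An irrelevant nanobody carrying the same dye would shift in the same way.

This matters because such background may be removable. It consumes dynamic range and can vary between lysates, and with endogenous target only just below detection, a modest improvement could reverse the pilot's verdict. The saturable spike response shows that the probe works, but not that its sensitivity is exhausted.

The limit therefore cannot yet be called unavoidable. Nucleic acid binding is the leading suspect, although untested. I would treat the lysate with Benzonase, for which magnesium is already present, alongside a mock-treated aliquot. Then repeat the knockout baseline and spike titration, and decide on the screen from the detection limit after digestion.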